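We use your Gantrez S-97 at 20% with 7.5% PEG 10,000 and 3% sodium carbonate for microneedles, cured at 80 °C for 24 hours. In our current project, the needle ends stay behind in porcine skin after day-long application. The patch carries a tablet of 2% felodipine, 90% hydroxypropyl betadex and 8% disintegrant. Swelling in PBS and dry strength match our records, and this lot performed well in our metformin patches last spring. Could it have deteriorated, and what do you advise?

Deterioration is unlikely, given the unchanged swelling and dry strength. My first suspect is the new tablet. At 90% hydroxypropyl betadex, it can make this gel shed its tips during a day in skin. The dissolved cyclodextrin may weaken the network, though the mechanism is uncertain. Neither of your checks measures wet strength under those conditions.

The other candidates are the long wear, since this highly swelling gel becomes fragile when hydrated, and skin drying around the tips and gripping them.

To separate these, apply arrays to the same skin with no tablet, your metformin reservoir, a cyclodextrin-only tablet, the full tablet and one with glucose replacing cyclodextrin. Remove three of each at 6 and 24 hours, and count missing tips, examining arrays and unwiped skin under magnification. Also remove one immediately to exclude insertion damage.

If only the cyclodextrin groups fail, change the hydrogel. Cast 15% w/w PVA (85 to 124 kDa), 10% PVP (58 kDa) and 1.5% citric acid in water, dry, then cure at 130 °C for 3 hours. If failure follows the disintegrant, reduce or change it. If everything fails at 24 hours, keep the skin hydrated, wet the patch with PBS before lifting slowly, and shorten wear or cut the carbonate to 0 to 1% for a tougher gel. That is also when a fresh lot is worth comparing.

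If you must keep Gantrez, move to a felodipine/PVP solid dispersion or reduce the cyclodextrin to the minimum that dissolves the felodipine, trying 40 to 60% with mannitol as filler, though tips may still detach. Whichever you choose, recheck permeation and confirm intact removal before any animal work.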